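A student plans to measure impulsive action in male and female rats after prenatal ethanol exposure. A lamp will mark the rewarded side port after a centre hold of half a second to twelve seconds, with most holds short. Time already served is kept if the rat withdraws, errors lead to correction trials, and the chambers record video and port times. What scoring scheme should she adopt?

Begin by noting that the behaviour has stages, and can halt between them. If a measurement is triggered only by the last stage, it selects for persistence as well as for the activity under study, and weaker or interrupted instances escape.

A screen for tumour-reactive T cells shows the cost. When cells must proliferate to pass, some capable killers are thrown away, possibly because tumours provide too little of the extra signal needed for division.

For the student, breaking the hold is the activity, and travelling to the side port is the additional requirement. Scoring arrivals alone would miss most premature starts, and might lead her to dismiss a real effect of ethanol.

She should therefore classify every pre-cue withdrawal by what follows it. A quick return without a side visit is a premature initiation, and an early side entry is a false alarm. Both are main outcomes, since initiations are several times more frequent and can reveal differences that false alarms leave undetected. After setting duration cutoffs blind and checking them on video, she should divide each count by trials, excluding corrections. Because her many short holds could dilute an effect, she should decide now to analyse those over four seconds separately.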